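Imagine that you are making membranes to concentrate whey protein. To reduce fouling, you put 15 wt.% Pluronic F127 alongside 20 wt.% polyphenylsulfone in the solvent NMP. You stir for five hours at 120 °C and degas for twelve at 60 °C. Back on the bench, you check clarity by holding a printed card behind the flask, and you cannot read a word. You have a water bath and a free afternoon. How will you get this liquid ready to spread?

Most of you would set that bath to 50 °C, because experience says that warmth dissolves things. This mixture, however, separates as it gets hotter. With this much polyphenylsulfone and 10 to 15 percent F127, you have two phases at 20 °C, and you still have two near 200 °C, where the solvent boils. Every warm setting leaves you inside that range.

So seal the flask and carry it to a freezer at about −16 °C. If the contents gel, keep them. Nobody has pinned down the time required, so try a night, and use small samples to learn whether less will do. Tomorrow, stand the closed flask on the bench for a few hours. You are looking for a transparent liquid that pours smoothly, with no layers or lumps. If haze lingers, give it longer in the cold.

Why should it be clear at the very temperature where it was cloudy yesterday? The cold mixed it, and unmixing is slow to get going again. We call that state metastable. Use the delay to cast, and keep your plate and blade at room temperature.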